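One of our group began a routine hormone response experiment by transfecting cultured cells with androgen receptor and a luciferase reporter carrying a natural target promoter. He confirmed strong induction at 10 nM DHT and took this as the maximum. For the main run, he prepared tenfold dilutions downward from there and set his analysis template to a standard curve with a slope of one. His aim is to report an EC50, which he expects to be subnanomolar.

The weak point is treating 10 nM as saturating. A promoter can demand far more hormone than receptor binding suggests and then switch on sharply. With natural PSA in COS-7 cells, 1 nM may do almost nothing even though a simple tandem-element reporter is well induced. His series could contain just one responsive dose, which cannot define an EC50.

He should keep vehicle and the low doses, insert 2, 3 and 5 nM, and extend to 30 and 100 nM to look for a plateau. He should then fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n) against concentration c, estimating maximum, EC50 and n together. Any rise of more than tenfold in baseline-subtracted signal across a tenfold step rules out his fixed slope.

A tandem reporter run in parallel will show whether the low dilutions are active. Published experience is inconsistent, so these additions also test whether his system behaves this way at all. The resulting EC50 should be reported with its promoter and cell line.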